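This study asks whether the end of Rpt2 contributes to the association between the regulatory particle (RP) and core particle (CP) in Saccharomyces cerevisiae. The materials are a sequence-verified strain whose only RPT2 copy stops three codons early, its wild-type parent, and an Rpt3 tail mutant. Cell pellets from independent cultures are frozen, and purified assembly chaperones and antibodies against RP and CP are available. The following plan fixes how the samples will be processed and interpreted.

The existing Rpt2 strain will be compared directly with its parent. Allele design can conceal this tail's role when only the terminal residue is removed, because that mutant shows no detectable dissociation with Nas6. Our allele ends three residues early and so lacks the complete HbYX motif. No further truncation is needed, and enough 26S should remain for analysis.

1. **Extraction.** All pellets will be lysed in buffer containing 1 mM ATP and 5 mM magnesium chloride. ATPγS will be reserved for a control, since it suppresses dissociation almost entirely.
2. **Treatment.** Each extract will receive 0, 0.1 and 1 µM Nas6, because a weakened complex may look normal when left alone. Marginal responses will be followed up at doses as high as 10 µM, which wild type tolerates.
3. **Measurement.** Native gels will be immunoblotted for RP and CP, with each strain's zero-dose lane as its baseline. Peptidase overlays will not decide the outcome, as tail mutations can also affect gate opening.
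4. **Decision.** The tail will be judged to contribute if doubly capped proteasomes decline and free RP increases in the mutant while the parent remains stable. A smaller change than in the Rpt3 strain is expected and will count.
5. **Controls.** The Rpt3 mutant should respond, Rpn14 should have no effect, and prior incubation with ATPγS should protect the particles. Hsm3 is excluded because it also dissociates wild type.
6. **Confirmation.** Growth at elevated temperature will be scored with and without Nas6 overexpression.

Expectations for Rpt2 rest on qualitative gels and growth assays, so we will check that the pattern holds across our cultures. We will infer neither a binding constant nor a mechanism of Nas6 action. An unchanged mutant will be reported as showing no detectable sensitization, which does not establish normal docking.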